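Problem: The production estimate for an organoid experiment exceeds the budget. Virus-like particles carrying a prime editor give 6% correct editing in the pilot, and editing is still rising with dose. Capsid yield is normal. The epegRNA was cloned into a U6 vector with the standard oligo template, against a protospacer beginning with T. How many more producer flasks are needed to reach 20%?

Before adding flasks, check whether the template prepended a G. That 21-nucleotide spacer can cut editing roughly three- to fivefold at some targets, probably partly through poorer loading of an editor that is never replenished. Rebuild with 20 nucleotides, making one version that keeps the T and another that replaces it with G. Ensure that the vector adds no further G. Few targets have been examined, so compare both with the original at matched, subsaturating particle doses. Calculate flask numbers from the best version's dose curve.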